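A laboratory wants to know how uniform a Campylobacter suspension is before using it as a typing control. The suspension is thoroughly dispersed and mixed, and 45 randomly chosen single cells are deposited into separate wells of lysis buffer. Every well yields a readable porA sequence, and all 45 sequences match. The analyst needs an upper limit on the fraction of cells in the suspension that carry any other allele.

Start with how a cell enters the data. In colony typing, it must first form a pickable colony, and that filter can hide abundant types. Here, cells went straight into lysis buffer and all were typed, so no such filter operated.

If other alleles have frequency f, each random cell lacks them with probability 1 − f. All 45 lack them with probability (1 − f)^45. Setting this to 0.05 gives f = 1 − 0.05^(1/45), or about 6.4%. This ordinary 95% upper limit applies to the suspension itself.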